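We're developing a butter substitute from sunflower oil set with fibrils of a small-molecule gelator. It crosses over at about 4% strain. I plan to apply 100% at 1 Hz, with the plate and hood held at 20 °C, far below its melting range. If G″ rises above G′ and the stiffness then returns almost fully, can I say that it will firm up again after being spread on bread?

Accidental melting is the obvious hazard with a structured oil, but your temperature control answers it. Less obviously, you are using a sign of yielding as evidence of worst-case damage. A network can yield with most of its building blocks unharmed, which makes repair look easy. Your test probably leaves many fibrils whole, whereas a knife travelling centimetres over a thin layer may shatter them. You might promise a firm spread and deliver an oily one.

Fibrillar gels in silicone oil can flow at 100% and heal well, yet hardly recover from several hundred percent, so the reversal of the moduli cannot support your claim. Whether your edible gel shares that weakness needs checking. Compare fresh samples at 100% and 700%, with three or four identical cycles of 10 minutes' shear and 50 minutes' rest. Watch for edge fracture, calculate recovery against the initial G′, and rest any statement about spreading chiefly on the higher strain.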